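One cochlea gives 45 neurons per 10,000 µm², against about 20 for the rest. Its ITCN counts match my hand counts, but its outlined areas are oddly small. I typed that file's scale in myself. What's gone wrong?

The scale you typed is almost certainly wrong. Your hand counts confirm the number of neurons, which leaves the area as the suspect. The density is 2.25 times too high, and because area depends on the square of pixel size, a pixel size just 1.5 times too small would explain it all. Entering 0.4 instead of 0.6 µm per pixel would do it, for example.

You may have used the value for another objective or zoom, or entered pixels per micron where microns per pixel was wanted. That is easy in ImageJ, because Set Scale reports pixels per unit while Image Properties takes units per pixel. Resizing the image on export would also make the original calibration wrong.

Open the raw acquisition file through Bio-Formats and compare its pixel width, pixel height and image dimensions with those of your analysed copy. For a quick independent check, measure ten somata in this cochlea and ten in a normal one. If these come out at about two thirds of the usual diameter, that points firmly to calibration. Should the metadata be missing, image a stage micrometer with the same objective, zoom and binning.

Enter the correct values in Image Properties and remeasure your saved ROIs, or multiply the old areas by the square of the true pixel size divided by the square of the one you entered. The counts can stand, since ITCN works in pixels. Keep Global unticked in Set Scale so that this calibration does not spread to other images, and correct any other measurements taken from the file.

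If the scale proves right, compare the outlines. Tracing tightly around the neurons instead of along the wall of Rosenthal's canal inflates density, and a grazing section can give a small, unrepresentative area. Redraw by the same rule at a comparable level, and if the value still holds, keep it in the dataset.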